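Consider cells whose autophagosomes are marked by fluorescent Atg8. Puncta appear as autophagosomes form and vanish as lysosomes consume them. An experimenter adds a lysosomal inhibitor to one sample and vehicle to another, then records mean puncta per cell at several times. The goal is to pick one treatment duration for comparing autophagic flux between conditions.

Write the mean count as λ = A + N, where A represents autophagic structures and N represents aggregates and other labeled membranes. Subtracting vehicle from drug at time t gives

Δwild(t) = ΔA(t) + ΔN(t).

Only ΔA reflects flux. Either term can grow steadily in viable cells, so maximizing their sum may inflate the estimate.

A matched strain with the same reporter but no autophagosome formation has A = 0. Its preexisting aggregates cancel in the subtraction, leaving

Δnull(t) = ΔNnull(t).

This reveals when nonautophagic effects begin, although their size may differ in wild type.

Now measure both strains over time in every condition. Define tmin as the first time with verified lysosomal impairment and reproducibly positive Δwild. Define tmax as the onset of nonzero Δnull, or any earlier saturation or deterioration. Choose a common t satisfying

tmin ≤ t < tmax.

Confirm at t that the confidence interval for Δnull excludes consequential effects. If no t qualifies, change dose or inhibitor.

Nothing here requires complete inhibition, so accept submaximal accumulation and treat flux as relative. Genuine autophagy induced by the drug falls within ΔA and remains undetected.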